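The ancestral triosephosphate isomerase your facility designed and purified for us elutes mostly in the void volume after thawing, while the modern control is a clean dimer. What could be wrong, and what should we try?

Most likely the ancestor aggregated during freezing or thawing. The other main possibilities are that it was already aggregated after purification, or that the design folds or dimerises poorly. The quickest distinction is a size exclusion trace from before freezing, so check any supplied with the batch, or run a small fresh preparation.

Meanwhile, spin an aliquot at 16,000 g for 10 minutes, rerun it, and assay the void and dimer fractions. An A260/A280 well above 0.6 to 0.7 suggests nucleic acid, calling for nuclease and a high-salt wash, although scattering also raises it. Larger bands seen only on a nonreducing gel indicate disulfides, calling for fresh reductant.

If fresh protein is dimeric, change the storage. Try 25 mM HEPES at pH 7.5, 200 mM NaCl, 10% glycerol and 1 mM TCEP, keeping the pH a unit from the pI. Flash-freeze small aliquots at about 1 mg/mL and thaw quickly, or keep it at 4 °C. Avoid sodium phosphate, which acidifies on freezing.

If fresh protein also aggregates, express at 16 to 18 °C, collect any dimer and reinject it the next day. Should it return to the void, the design needs reviewing for insertions absent from modern enzymes and uncertain residues in the core or dimer interface, especially loop 3. An alternative reconstruction or slightly younger node is then the best fallback.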